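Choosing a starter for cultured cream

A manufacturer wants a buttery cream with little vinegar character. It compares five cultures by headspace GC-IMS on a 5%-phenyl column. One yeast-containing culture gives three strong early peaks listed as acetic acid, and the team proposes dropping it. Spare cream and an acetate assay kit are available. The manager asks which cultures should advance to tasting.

1. Ranking by library-matched peaks is customary, so why might it fail?

Ethyl acetate and buttery diacetyl can together resemble three acid peaks, while even 700 mg/L of acid may go unseen. A desirable culture could be rejected.

2. What must precede selection?

Run all three standards, since overlap differs among laboratories. Crucially, test low-yeast cream with equal or greater assayed acid. If it lacks the peaks, rank acid by assay and reconsider the culture.

3. What if diacetyl and the acid overlap?

Try a drift tube near 120 °C or a polar column, then verify separation.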